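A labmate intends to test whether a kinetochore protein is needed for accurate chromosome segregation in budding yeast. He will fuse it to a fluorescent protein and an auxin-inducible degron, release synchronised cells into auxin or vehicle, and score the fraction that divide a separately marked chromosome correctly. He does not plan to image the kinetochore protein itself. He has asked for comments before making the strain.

Most people would confirm depletion and compare auxin with vehicle. In one Toxoplasma line, however, a fluorescent degron on CDPK2A impairs gliding beforehand and hides depletion's effect, which an HA version reveals. Yeast may behave differently, so he should score the untagged parent too, giving both strains both treatments in at least three biological replicates. If his strain starts impaired and responds no more than the parent, he cannot call the protein dispensable. Since he needs no fluorescence from it, I recommend building the degron with HA and running all four groups.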